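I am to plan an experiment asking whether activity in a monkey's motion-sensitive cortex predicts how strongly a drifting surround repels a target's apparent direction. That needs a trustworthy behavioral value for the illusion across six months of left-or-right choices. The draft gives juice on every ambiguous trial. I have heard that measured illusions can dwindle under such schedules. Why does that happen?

In simulated learners, rewards conflict with perception, so each context's criterion shifts and the measured illusion shrinks. That is my leading explanation for monkeys too, ahead of a real change in what they see.

With constant perception, simulated learners keep their bias if each reward boundary follows a trial-by-trial estimate of that context's perceptual bias, excluding the decision bias shared with neutral trials.

I'll interleave neutral trials and plot the illusion from day one. If it falls, I'll try that rule against the draft's on fresh surrounds before relating behavior to neurons.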